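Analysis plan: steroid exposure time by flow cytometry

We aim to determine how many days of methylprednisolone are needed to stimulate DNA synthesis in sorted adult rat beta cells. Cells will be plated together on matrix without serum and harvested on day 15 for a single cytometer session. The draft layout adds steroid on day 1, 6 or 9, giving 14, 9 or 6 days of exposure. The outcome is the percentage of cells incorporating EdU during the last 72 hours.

The layout will be amended because it confounds duration with culture age. These cells can lose glucocorticoid responsiveness by day 6 yet still pass a viability gate, making the shorter exposures look falsely insufficient.

All arms will instead begin on day 1, with renewal every three days and harvests on days 7, 10 and 15. Continuous treatment keeps recruiting cells throughout this period. At each harvest, we will subtract the EdU percentage of age-matched vehicle wells from the same preparation. Any negative arm first dosed after day 3 will be classified as inconclusive.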